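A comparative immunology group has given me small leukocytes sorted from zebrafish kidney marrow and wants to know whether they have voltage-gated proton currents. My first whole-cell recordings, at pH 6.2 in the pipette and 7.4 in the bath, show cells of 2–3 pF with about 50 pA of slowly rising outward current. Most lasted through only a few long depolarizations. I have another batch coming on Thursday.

I should use two-second ramps from −60 to +150 mV and identify the current by its pH dependence. Tails this small would mostly report leak, so requiring Nernstian reversal would reject real currents. I will subtract each sweep's own line, fitted between −60 and −30 mV, and read near +145 mV. Acidifying the bath should reversibly shrink the current and raise threshold, and 200 µM ClGBI goes on last. These settings come from mouse cells, so I must check that the fitted segment is subthreshold and verify blocker sensitivity on expressed zebrafish Hv1.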